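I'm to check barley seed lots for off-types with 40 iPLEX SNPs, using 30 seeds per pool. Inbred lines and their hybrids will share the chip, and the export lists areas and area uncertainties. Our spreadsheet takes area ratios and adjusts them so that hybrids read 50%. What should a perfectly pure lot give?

I'd be judging purity by a signal that ought to be nothing. Wherever an empty channel still returns something positive, a ratio makes pure material look blended. Here the empty channel is the absent allele, which iPLEX often awards a small area, probably baseline noise. A stray 2 beside a true 30 would look like about 6% off-types. So I expect apparent impurity at some SNPs, and we could reject good seed.

I'll subtract each area's uncertainty before forming proportions, discard assays whose corrected total is under about 3, and zero leftover negatives. The inbreds should cluster more tightly while the hybrids stay put. I'll plot that, and test a known one-in-30 mixture, since subtraction could erase a faint real peak. Because homozygotes may still sit well short of the extremes, I'll read each lot by interpolating between all three genotype means, set to 0, 0.5 and 1.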